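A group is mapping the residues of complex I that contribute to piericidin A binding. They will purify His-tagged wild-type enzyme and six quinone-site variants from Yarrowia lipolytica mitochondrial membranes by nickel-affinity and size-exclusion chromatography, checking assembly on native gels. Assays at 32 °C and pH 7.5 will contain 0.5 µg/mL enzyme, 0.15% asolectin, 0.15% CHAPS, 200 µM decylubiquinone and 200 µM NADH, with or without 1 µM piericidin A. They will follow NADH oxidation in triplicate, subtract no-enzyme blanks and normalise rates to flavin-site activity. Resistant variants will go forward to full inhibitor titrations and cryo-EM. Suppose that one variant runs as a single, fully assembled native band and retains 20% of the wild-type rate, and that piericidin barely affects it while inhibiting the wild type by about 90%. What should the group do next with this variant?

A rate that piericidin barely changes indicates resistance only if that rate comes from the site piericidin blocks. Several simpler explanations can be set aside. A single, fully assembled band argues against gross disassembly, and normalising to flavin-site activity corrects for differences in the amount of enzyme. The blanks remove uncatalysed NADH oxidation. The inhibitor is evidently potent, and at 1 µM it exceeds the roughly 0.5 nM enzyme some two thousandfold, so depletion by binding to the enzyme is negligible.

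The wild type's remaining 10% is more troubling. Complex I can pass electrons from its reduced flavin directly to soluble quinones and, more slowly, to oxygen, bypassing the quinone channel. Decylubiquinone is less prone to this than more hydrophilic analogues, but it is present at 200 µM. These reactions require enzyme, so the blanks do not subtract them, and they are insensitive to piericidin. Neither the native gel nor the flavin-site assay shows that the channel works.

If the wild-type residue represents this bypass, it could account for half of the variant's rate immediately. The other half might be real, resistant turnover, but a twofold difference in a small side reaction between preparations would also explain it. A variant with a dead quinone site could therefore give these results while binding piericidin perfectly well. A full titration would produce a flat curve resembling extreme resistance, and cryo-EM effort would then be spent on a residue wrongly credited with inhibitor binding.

Nor need the insensitive rate belong to complex I at all. The starting membranes carry NDH2, an alternative dehydrogenase that passes electrons from NADH to quinone regardless of piericidin. Its persistence through nickel-affinity and size-exclusion chromatography could not be predicted from this protocol, but it has been observed experimentally with the Yarrowia enzyme, although the evidence is limited. Carryover differs from batch to batch and can escape a native gel, so it could supply essentially all of this variant's rate.

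Changing the electron donor separates the two enzymes, because complex I accepts deamino-NADH and NDH2 barely uses it. The group should next assay the variant and wild type with 200 µM deamino-NADH, with and without 1 µM piericidin, alongside the same reactions with NADH. Insensitive activity confined to NADH would point to NDH2.

The flavin bypass would persist with either donor, so the inhibited wild-type rate with deamino-NADH must serve as the baseline, compared before normalisation can inflate a small signal. If the variant clearly exceeds it with piericidin present, it should proceed to titration with that donor. If it sits at baseline with or without inhibitor, it should be recorded as inactive, with its piericidin binding unknown.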